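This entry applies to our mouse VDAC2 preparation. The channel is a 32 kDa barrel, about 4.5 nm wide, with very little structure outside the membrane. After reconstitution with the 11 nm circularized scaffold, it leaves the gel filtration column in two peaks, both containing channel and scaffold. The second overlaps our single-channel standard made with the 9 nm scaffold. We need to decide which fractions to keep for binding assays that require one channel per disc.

Most people would keep the second peak, since it matches the standard. That risks collecting pairs.

1. Compare widths. Two barrels span the whole 9 nm bilayer, and the belt cannot lengthen, so the second barrel replaces lipid.
2. Provisionally label the first peak as singles and the second as pairs, because lipid-poor discs can be more compact.
3. Disregard the match to the standard. Pairs can co-elute with singles held in a shorter belt.
4. Pool separately and count barrels by cryo-EM, because evidence for this reversal is limited.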